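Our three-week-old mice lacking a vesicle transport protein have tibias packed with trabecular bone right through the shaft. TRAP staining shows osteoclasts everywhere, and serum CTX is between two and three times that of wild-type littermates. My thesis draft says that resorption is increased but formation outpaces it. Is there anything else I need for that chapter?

You need to see whether those cells can dig. Nearly inactive osteoclasts are compatible with CTX that high, probably through sheer numbers on an enlarged surface. A CTX/TRAcP 5b ratio is unproven here, and a transport defect could lower TRAP release itself.

Since the shafts are full, take spleens from about six mice of each genotype, and do it soon because severe mutants die young. Put one million splenocytes in each well of a mineral-coated 24-well plate with 25 ng/ml M-CSF and 50 ng/ml RANKL. Feed on alternate days for seven days, remove the cells with 10% bleach, and measure the cleared area. Include longer bone-slice cultures, measuring medium CTX for collagen digestion.

Divide each mouse's resorption by its multinucleated TRAP-positive count from parallel wells. Compare the confidence interval of the mutant/wild-type ratio with a cutoff chosen in advance from wild-type scatter. An interval wholly below it means failed resorption, and one crossing it calls for more mice. Your draft needs an interval above it on bone, plus calcein evidence of faster formation.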